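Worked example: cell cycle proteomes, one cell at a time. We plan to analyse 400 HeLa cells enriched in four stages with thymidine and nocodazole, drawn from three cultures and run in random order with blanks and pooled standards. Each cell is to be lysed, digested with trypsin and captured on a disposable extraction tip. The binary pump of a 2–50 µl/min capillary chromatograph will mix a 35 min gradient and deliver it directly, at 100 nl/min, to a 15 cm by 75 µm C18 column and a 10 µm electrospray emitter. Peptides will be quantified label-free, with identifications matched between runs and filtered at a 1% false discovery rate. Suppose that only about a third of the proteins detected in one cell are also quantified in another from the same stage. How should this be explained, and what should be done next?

Let's put two numbers side by side. The pump is built for at least 2 µl/min, and we are asking for 0.1 µl/min, twenty times less. At 5% organic solvent, one channel must meter just 5 nl/min. Small leaks, valve behaviour and solvent compression can rival that flow, so we should expect erratic gradients and unstable spray. Each microlitre of mixer and tubing also adds ten minutes of delay, so a few microlitres would consume the whole 35 minute gradient.

Is that enough to explain the overlap? Matching between runs needs retention times to align within roughly a minute or less. Irregular shifts of several minutes would defeat it, and the 1% identification filter would neither recover missing peptides nor necessarily control false transfers. Random order only spreads the damage.

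We could also blame biology or losses from tiny samples. Cells in the same stage share most of their abundant proteins, however, so biology cannot plausibly remove two thirds. Losses and stochastic detection will contribute, but we can separate these from chromatography by examining retention times and peak shapes in the pooled standards.

Our likeliest explanation is therefore irreproducible chromatography from running the pump far below its range. We should stop using cells and switch to a true nanoflow pump, run this pump within range through a splitter, or preform the gradient at higher flow and push it from a loop with a nanoflow pump. We then confirm stable flow, retention and protein overlap with repeated injections of about 250 pg of pooled digest before rerunning the cells.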